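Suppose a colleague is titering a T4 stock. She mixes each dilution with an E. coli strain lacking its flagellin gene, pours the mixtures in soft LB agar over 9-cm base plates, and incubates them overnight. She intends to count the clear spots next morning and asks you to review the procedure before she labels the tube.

Plate size matters when a chemotactic front swims into virulent phage in rich soft agar. The widening lysis sector there typically closes to a narrow traveling infection, and a 9-cm dish can end before that happens.

Her host has no flagella, so it forms a stationary lawn with no front to follow. This is an ordinary plaque assay, and standard dishes suit it. She should choose plates with well-separated plaques, divide the count by the milliliters plated and by the dilution expressed as a fraction, and label the tube with that titer.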